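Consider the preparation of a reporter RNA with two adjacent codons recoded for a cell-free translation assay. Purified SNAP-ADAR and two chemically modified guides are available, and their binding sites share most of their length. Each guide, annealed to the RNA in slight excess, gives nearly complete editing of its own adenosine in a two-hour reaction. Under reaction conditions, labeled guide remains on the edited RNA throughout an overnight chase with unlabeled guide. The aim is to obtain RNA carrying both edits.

Whether overlapping guides compete depends on how long they occupy their target. In cells, ordinary short SNAP-ADAR guides appear to leave soon after editing. Assuming that they exclude each other then leads to needless staggering or redesign, and a single transfection mix is the sensible first attempt.

Here the chase settles the matter differently. These guides remain bound for much longer than the reaction lasts, even after editing. Whichever guide anneals first will hold that molecule and exclude the other, so a mixture would give mostly singly edited RNA. The conventional solution of editing in two rounds is appropriate.

1. Anneal the first guide and run the editing reaction under its validated conditions.
2. Remove the enzyme and purify the long RNA away from the guide under denaturing conditions. Simply waiting before adding the second guide would leave the site blocked.
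3. Sequence an aliquot to confirm the first edit. Before reverse transcription, heat the sample with excess DNA complementary to the guide to capture any that remains.
4. Anneal the second guide to the recovered RNA and add fresh enzyme. Try this on a small scale first, because the first edit lies within its binding region and may alter pairing or editing efficiency. If the yield is poor, reverse the order or match the guide to the edited RNA.
5. Purify the RNA again, since a retained guide could obstruct both reverse transcription and translation.
6. Sequence the product beside an untreated sample, and calculate G/(A+G) from the Sanger peak heights at each position.

For final yields p and q, the fraction carrying both edits is at least max(0, p+q−1) and at most min(p, q). If both yields were 0.9, for example, between 80% and 90% of the molecules would be doubly edited. Sequence individual amplicons if the translation assay requires a more exact figure.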